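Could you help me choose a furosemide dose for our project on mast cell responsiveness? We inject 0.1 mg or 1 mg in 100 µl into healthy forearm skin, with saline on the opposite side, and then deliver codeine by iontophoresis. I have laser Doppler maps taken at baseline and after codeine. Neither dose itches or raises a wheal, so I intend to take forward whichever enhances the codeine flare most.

Ranking those maps could simply select the dose that dilates vessels most by itself, which can happen with no itch or wheal. Saline at your volume gives roughly 3 cm² of flare. Allow about 1.5 cm² more for the low dose and 3–4 cm² more for the high one. The evidence is limited and other groups' findings vary, so confirm this before choosing.

1. Give each dose without codeine, opposite 100 µl of saline. Image about 25 cm² before injection and once a minute for ten minutes, also covering your usual readout time.
2. Count connected pixels around the injection above the site's baseline mean plus two standard deviations, and multiply by pixel area.
3. Calculate each volunteer's excess over saline, and see whether it rises with dose.
4. Obtain the same excess with codeine, in the same people at the same delay, and subtract the value from step 3.

Compare doses on this final difference, treating it as approximate because flares overlap. If it is near zero for both, neither has been shown to enhance the codeine response.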